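A biochemist staining a gel for hydrogen-consuming enzymes might reasonably assume that if some bands appear, there is enough hydrogen for all. But the few percent in an anaerobic chamber can leave a major enzyme complex invisible, as though it had never assembled. Pure hydrogen brings it out, probably because different forms need different amounts.

Any test run at one habitual strength can do this, sorting its subjects into "can" and "cannot" when they differ only in how much they require.

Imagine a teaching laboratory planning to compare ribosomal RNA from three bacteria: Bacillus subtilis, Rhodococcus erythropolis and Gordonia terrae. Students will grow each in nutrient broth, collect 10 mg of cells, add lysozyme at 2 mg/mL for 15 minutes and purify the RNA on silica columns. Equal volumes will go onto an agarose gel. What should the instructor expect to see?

Again, three different subjects face one conventional dose. Lysozyme, which digests cell walls, stands in for the hydrogen, and easily opened Bacillus for the bands that show up regardless. Expect RNA in that lane, while the other two may well show little or none. Since both of those bacteria wear waxy coats, the class would then have a persuasive explanation ready, that lysozyme cannot touch them.

It can, and very dependably, although the amount required is something only experience reveals. The instructor should have each pellet suspended in 100 µL of lysozyme at 40 mg/mL and kept at 37 °C for a full hour. No detergent is needed. Battering the cells with steel beads seldom yields intact RNA, and neither does following the enzyme with the extraction reagent TRIzol. With the stronger digestion and the same columns, nearly every Rhodococcus and Gordonia preparation should show two crisp ribosomal bands.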